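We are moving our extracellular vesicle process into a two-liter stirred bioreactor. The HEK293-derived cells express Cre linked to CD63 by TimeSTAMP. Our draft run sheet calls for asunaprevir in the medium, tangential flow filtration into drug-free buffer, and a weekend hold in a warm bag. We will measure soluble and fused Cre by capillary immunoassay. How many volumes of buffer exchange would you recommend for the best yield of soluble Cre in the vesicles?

The change that matters is upstream: take asunaprevir out of the reactor. Vesicles formed in its presence keep nearly all their Cre tethered after purification, for reasons still unsettled, so do not count on extra buffer exchange to rescue them. Uninhibited TimeSTAMP seems to cut slowly enough that some Cre reaches the vesicles anyway and ends up free.

Delete the weekend hold too, because even drug-free vesicles gain no free Cre from warming. Harvest roughly 48 hours after transfection, filter as purity requires, and freeze.

Run two side flasks, one with 3 µM drug to mark the fusion peak and one expressing unanchored Cre. Load the capillaries with matched particle counts. Divide free peak area by free plus fusion area to describe cleavage, but optimize free area per particle. Check enclosure by protease digestion with and without detergent.

The supporting evidence is semiquantitative, so pilot this before scaling, including a 0 versus 24 hour sample at 37 °C. For higher yield, try the Synechocystis DnaB mini-intein with C1A and S155D.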